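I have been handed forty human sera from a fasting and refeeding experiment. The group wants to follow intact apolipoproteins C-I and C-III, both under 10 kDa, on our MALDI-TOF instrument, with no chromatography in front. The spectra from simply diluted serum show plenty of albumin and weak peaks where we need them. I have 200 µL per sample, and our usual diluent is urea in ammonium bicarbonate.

I need to remove the bulk protein, and these targets are small enough to try acetonitrile precipitation. The separation happens in the tube, so the same chemistry applies whichever instrument follows.

My instinct is to use our usual diluent and a mild 50% acetonitrile, but that is wrong twice. Abundant proteins come down between roughly 50% and 60%, so I would leave albumin behind. Added salt also brings small proteins down at lower percentages, so raising the solvent in buffer could cost me my targets. The diluent must be plain water. I have no direct evidence about bicarbonate, but I will treat it like phosphate. Acetonitrile supplies partial unfolding, and urea might just hold albumin in solution.

My procedure will be as follows.

1. I will combine 20 µL of serum with 20 µL of water.
2. I will mix in 60 µL of acetonitrile. That is the aqueous volume × f/(1 − f), with f set to 0.60.
3. I will sonicate the tube in a 20 °C bath for 10 minutes.
4. I will spin it for 10 minutes at 12,000 × g.
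5. I will vacuum-dry the supernatant, then redissolve and desalt it for spotting.

Support for the salt effect is only qualitative, and serum carries salt of its own, so spare pooled serum goes first. I will run 45, 50, 55, 60, 65 and 70% at my actual dilution, staining a gel and blotting each target in both fractions. The blots matter because these proteins travel on lipoproteins and could follow them down. I will take the lowest percentage that removes albumin and keeps both, adding more water if none works.

Finally, I will compare intact standards spiked into serum with equal spikes into finished supernatant, and check repeatability for each protein.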